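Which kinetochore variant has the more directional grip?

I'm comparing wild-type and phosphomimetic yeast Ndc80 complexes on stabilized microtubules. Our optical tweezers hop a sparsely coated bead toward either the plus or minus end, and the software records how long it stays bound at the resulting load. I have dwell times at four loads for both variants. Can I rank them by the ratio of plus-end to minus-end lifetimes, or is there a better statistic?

Before ranking them, find out whether that ratio survives slow loading. It assumes the bond is unaffected by the hop, yet abrupt loading can speed release in one direction and create an apparent preference. This is known for a single dynein fragment, and the loading spike is only a suspected cause, so Ndc80 needs its own check.

For both variants, leave the trap stationary and drive the stage back and forth. For weak binders, try 0.025 pN/nm at 225 nm/s. Reject any binding that happens before the bead recenters. Get the loading rate r(F) from straight-line fits over the 200 ms preceding rupture, since compliance lowers it. Each direction's off-rate is then k(F) = r(F)p(F)/S(F), with p the probability density of rupture forces and S the fraction still attached.

Add bootstrap intervals and a Kolmogorov–Smirnov comparison of the two directions' rupture forces. Verify that your setup resolves a known asymmetry, such as that of dynein's complete motor domain without nucleotide.

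Finally, plot each direction's k(F) alongside your inverse lifetimes. Where they differ, call the ratio protocol dependent and rank using the ramps.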